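A hasty reader takes "immortalised with large T" to mean that mouse fibroblasts have no working p53, a regulator of damage responses. Yet severe, lasting DNA damage still induces its target genes, probably because large T only restrains the protein.

Likewise, periodate supposedly destroys a glycoprotein's sugars, but some resist it. One sugar-binding receptor actually binds certain treated proteins better, possibly because surviving inner sugars become exposed. Both treatments are mistaken for complete removal.

Exercise.

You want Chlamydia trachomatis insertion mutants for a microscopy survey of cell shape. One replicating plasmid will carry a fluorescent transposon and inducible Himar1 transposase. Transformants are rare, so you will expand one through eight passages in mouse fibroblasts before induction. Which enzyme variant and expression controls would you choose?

Solution. This plan relies on a suppressed activity staying silent, but a remainder matters when something magnifies it. The uninduced switch corresponds to large T or periodate, and stray transposase to what survives them. Early jumps can destroy the plasmid or essential genes. Here the losses compound each generation, so the strain could vanish before yielding any mutants.

Choose the most active enzyme that the host can carry throughout production. Hyperactive C9 suits brief expansion on temperature-sensitive plasmids, but its Chlamydia transformants can fail or fade, probably through premature transposition. Start with intermediate E137K, controlled by both a tet promoter and a theophylline riboswitch. This combination survives passage and still makes insertions. Confirm stability beside an empty vector for all eight passages.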